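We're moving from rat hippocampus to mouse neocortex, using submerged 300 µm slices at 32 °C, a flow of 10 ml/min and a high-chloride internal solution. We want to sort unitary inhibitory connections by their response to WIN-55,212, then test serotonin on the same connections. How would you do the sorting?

Whatever does the sorting has to stop acting before the real experiment starts. Greasy molecules make that difficult, probably because tissue takes up more of them the longer they are present. I would expect a long WIN application to leave your sensitive connections depressed, so that you might underestimate any inhibition by serotonin.

You need only a recognisable dip, though. In juvenile rat CA1, under perfusion like yours, two minutes of 1 µM WIN reduces sensitive inputs by around 40%, and about five minutes of washing restores them without an antagonist. That rests on few recordings, and I can only suspect that it holds in mouse cortex.

Pilot exactly that pulse at 10–12 ml/min, with no serotonin. The averaged amplitude should dip and then return stably to baseline. If it does, adopt the pulse and confirm recovery each time. If it doesn't, put WIN last or screen with depolarization-induced suppression of inhibition.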